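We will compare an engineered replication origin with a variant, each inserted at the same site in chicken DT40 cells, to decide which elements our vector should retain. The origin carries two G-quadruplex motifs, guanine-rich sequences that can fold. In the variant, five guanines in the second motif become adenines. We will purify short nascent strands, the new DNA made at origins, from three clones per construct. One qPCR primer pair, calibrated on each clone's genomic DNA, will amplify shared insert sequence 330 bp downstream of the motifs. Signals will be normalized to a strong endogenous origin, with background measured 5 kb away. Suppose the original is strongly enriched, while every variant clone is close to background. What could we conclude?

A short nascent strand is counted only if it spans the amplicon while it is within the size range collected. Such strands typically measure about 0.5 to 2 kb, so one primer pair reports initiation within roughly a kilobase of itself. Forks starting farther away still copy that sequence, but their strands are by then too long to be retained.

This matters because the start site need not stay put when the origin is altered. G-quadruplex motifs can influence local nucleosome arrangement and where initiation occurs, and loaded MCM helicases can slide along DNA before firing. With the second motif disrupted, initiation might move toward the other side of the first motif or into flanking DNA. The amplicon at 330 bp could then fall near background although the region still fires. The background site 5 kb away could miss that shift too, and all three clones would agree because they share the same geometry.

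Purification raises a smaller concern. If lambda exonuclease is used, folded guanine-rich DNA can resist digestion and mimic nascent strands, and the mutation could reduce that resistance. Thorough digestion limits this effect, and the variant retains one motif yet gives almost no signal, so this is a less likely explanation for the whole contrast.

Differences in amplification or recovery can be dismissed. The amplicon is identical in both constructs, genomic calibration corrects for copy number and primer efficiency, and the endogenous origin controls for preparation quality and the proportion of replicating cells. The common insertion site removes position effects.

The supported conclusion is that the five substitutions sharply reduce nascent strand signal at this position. Whether that reduction reflects the origin or the measurement depends on what the edit does to the geometry. A deletion could bring the amplicon closer to the motifs, so that the two constructs were sampled at different points on their peaks. Replacing five guanines with five adenines changes no distances. The amplicon remains 330 bp downstream in both, and the shared primer pair gives a fair comparison.

Displacement would therefore have to be a biological effect of the mutation, and one large enough to leave almost no short strands at a previously strong site in all three clones. Even then, the variant would have lost efficient initiation where the original supports it. Finding some firing farther away would give no reason to discard the motif, so mapping the flanks would not change the choice of sequence.

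The result would show, with good confidence, that efficient initiation at this site needs the intact second motif. Proceed with the single primer pair as designed, and keep that motif in the vector.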